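Thin slices of human pancreas are meant to reveal how well a donor's tissue releases insulin. Yet on the day of cutting they answer glucose more weakly than after a day's rest, probably because the blade has stressed them. An immediate test sells the donor short.

BeHAPe cells, a line engineered for electrical recording, blister when pipetted hard, probably owing to a stray mutation. Electrodes then struggle to seal onto them. In both cases, getting cells ready for a test leaves them less fit to take it.

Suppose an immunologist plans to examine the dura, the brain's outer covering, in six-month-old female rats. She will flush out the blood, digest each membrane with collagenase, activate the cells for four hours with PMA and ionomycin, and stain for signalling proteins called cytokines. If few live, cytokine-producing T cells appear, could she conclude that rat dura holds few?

Her cells, too, face their test straight after rough treatment. Digestion corresponds to the blade or pipette, and chemical activation to the glucose or electrode. Any cells lost on the way would lower her count, making a populated tissue look nearly empty.

She should withhold that conclusion. In mouse dura, stimulating the intact tissue and digesting it afterwards reportedly keeps substantially more immune cells alive. The observation is unquantified, its explanation is untested, and in rats it is only grounds for suspicion. Nor can she assume that a rest would help as it does in pancreas.

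She should try both orders on matched duras, with identical reagents, four hours of stimulation and 30 minutes of digestion. If stimulating first yields more live T cells and a clear cytokine signal, she should adopt that order.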